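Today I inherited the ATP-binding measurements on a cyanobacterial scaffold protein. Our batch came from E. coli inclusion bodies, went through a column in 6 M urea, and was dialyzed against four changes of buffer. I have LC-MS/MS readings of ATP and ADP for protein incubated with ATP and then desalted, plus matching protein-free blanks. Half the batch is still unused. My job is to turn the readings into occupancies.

I need that unused half. Host ATP and ADP can survive urea and dialysis, and blanks lacking protein cannot show them. I will process protein without ATP, and plain buffer, exactly like the other samples. For each nucleotide, my baseline is (untreated protein − buffer)/recovered monomer, all in moles. I will subtract it from the blank-corrected occupancy after ATP, report total, baseline, and gain, and trust only gains beyond replicate uncertainty. How often proteins retain nucleotide is poorly known, so only measuring this batch can justify skipping the correction.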